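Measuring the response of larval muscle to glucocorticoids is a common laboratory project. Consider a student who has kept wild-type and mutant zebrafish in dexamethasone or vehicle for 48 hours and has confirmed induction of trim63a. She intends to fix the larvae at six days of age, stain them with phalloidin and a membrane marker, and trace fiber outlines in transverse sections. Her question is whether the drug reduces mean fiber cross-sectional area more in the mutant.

The right preparation depends on whether the measurement requires a fiber to fail. Counts of detached fibers do, and they can stay near zero after steroid treatment, probably because quiet larvae put little load on their muscles. For that endpoint, awake larvae are warmed to 39 °C for about an hour before fixation to provoke swimming.

This student is measuring area. A thin fiber is measurably thin whether or not it has been strained, so direct fixation is correct. Heating could spoil her measurement, since torn fibers recoil and change shape.

She should anesthetize the larvae in 0.2 mg/mL tricaine and fix them in 4% paraformaldehyde for at least 18 hours at 4 °C. Sections should come from the same trunk level and be cut squarely, because oblique cuts inflate area. Working from coded images, she should trace the same muscle region in each animal and calculate one mean per larva. A model containing genotype, treatment, and their interaction, with clutch as a block, then tests whether the mutant loses more fiber area.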